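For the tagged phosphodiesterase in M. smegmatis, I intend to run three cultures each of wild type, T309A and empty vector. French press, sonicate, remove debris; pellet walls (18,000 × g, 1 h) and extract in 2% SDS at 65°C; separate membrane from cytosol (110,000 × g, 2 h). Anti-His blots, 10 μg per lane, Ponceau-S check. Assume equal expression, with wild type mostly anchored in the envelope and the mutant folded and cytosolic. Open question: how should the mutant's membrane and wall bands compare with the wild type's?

The T309A bands should be much weaker than the wild-type bands in both the membrane and wall fractions, probably faint or undetectable. The cytosol should show the reverse, with a strong mutant band and a weaker wild-type one. Empty vector should give no band at the tagged protein's size.

With equal expression, the difference comes down to where the protein travels. Anchored wild type sediments with wall fragments at 18,000 × g or with membrane vesicles at 110,000 × g. A folded, soluble enzyme of ordinary size stays largely in the supernatant through both spins, and since the mutant is folded, there should be little aggregate to come down with the walls.

Could cytosol trapped in the pellets make the mutant look envelope-bound? As a rough estimate, a drained pellet retains tens of microlitres from several millilitres of lysate, or around 1% of the soluble material. Loading 10 μg per lane magnifies this, because the envelope fractions contain less total protein. If a pellet holds roughly a tenth as much protein as the cytosol, carryover would make up about a tenth of its lane, giving a mutant band about a tenth as strong as in the cytosolic lane. The wild type, meanwhile, is concentrated into those same small fractions, so its bands should be strong. For the two to look alike, the pellets would have to consist largely of cytosol or unbroken cells, which is unlikely after two disruption steps and debris removal. Carryover can account for a faint mutant band, but it will not close the gap.

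Compare the strains within each fraction on the same blot, using unsaturated exposures and Ponceau-S to confirm similar loading. All three sets of cultures should show the same pattern, with the wild type dominating the wall and membrane lanes and T309A dominating the cytosol.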